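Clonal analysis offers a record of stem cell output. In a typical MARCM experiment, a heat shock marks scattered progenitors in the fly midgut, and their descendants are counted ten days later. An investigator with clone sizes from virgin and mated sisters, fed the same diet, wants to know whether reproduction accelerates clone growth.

Clones grow in response to microbial stress as well as mating. Food housing virgins can turn slimy despite preservatives, probably for lack of larval churning, so enlarged control clones may erase the difference. Before believing a negative result, inspect the medium daily. If film forms, repeat with Nipagin doubled from 1.5 to 3 g/L for both groups, equal solvent, and fresh vials at least every second day. This dose reflects experience alone, so confirm that film disappears, virgin clones stay small, and the flies survive and lay normally.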